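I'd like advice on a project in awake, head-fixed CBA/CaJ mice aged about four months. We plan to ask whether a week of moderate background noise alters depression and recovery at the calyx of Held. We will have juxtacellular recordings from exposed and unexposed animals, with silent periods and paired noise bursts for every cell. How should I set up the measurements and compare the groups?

Each event in your recordings will contain an EPSP from a single calyx, usually followed by a spike. The calyx also fires in silence, and those events provide your baseline. What you call depression is therefore the change that sound produces in an already active synapse.

In anesthetized young mice, that change can be large in quiet cells and nearly absent on a background with fast spontaneous firing. Whether awake, older CBA/CaJ mice behave this way is unknown, so begin with a few unexposed animals.

1. Confirm hearing with auditory brainstem responses, and measure every recorded neuron's spontaneous rate.
2. Use 4 s sweeps that begin with 200 ms of silence. Present two 400 ms bursts of 2–40 kHz noise at 80 dB SPL, with gaps of 40, 80, 160, 320, 640 or 1280 ms, and leave the remainder silent.
3. Measure each EPSP's steepest rise. Average it over the first burst's final 50 ms and divide by the pre-sound average.
4. Plot that ratio against spontaneous rate. This plot decides whether the main experiment will have enough depression to work with.
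5. Keep CBA/CaJ if cells below 20 Hz are common and fall to about 60% of baseline. If almost all cells fire fast and stay near baseline, the first thing to try is young C57BL/6J mice, making the same plot for them. If even quiet cells stay near baseline, examine hearing and evoked rates, for which about 150 Hz is the anesthetized benchmark, and then consider an intrinsic difference.
6. Once you have clear depression, plot strength at the start of the second burst against the gap and fit one exponential.

Use the pilot's proportion of quiet cells to set your recording target. A single mean per group could dilute an effect found mainly in those cells, so compare exposed with unexposed animals separately below and above 20 Hz.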